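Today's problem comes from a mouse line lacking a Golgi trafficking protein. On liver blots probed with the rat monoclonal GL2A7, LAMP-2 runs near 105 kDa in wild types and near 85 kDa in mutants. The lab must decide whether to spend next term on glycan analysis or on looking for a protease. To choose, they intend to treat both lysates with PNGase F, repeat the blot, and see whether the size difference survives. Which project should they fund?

Before they can decide, they need an antibody that will see the digested protein. With GL2A7, expect the signal to vanish after PNGase F, and two empty lanes cannot choose between two projects. The epitope may need a glycan, or it may be spoiled when the enzyme turns glycosylated asparagine into aspartate. The mechanism is unsettled.

So the first step matters most. Get a LAMP-2 antibody validated on the deglycosylated mouse protein. One against the cytoplasmic tail is a good candidate because the tail carries no glycans, but check which isoform it recognizes.

Second, work out where to look. Multiply the residues in the mature chain by 0.11 kDa and allow extra for O-glycans, which stay attached. You should land around 40-50 kDa.

Third, give each lysate a mock tube, denatured and incubated identically but without enzyme.

Fourth, probe the same digests for a control glycoprotein, such as LAMP-1 with clone C54H11, which can detect it after digestion.

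Now read the blot. If mutant and wild-type LAMP-2 converge, they differed in N-glycosylation, and the glycan project is justified. If a gap survives complete digestion, cleavage becomes one candidate, alongside O-glycan differences.

What if a lane is empty? A normal mock and a strong, shifted LAMP-1 band point to lost recognition, which you confirm with an independent LAMP-2 antibody. If the mock is empty too, suspect handling or proteolysis. Disappearance alone never proves the digest finished.

If they have only GL2A7, they can try Endo H, which is not known to abolish its signal. It spares complex glycans, so a bigger shift suggests less Golgi processing, but it won't give the mature protein's core mass.

The evidence on this clone is thin and labs' results differ, so test it beside the new antibody on your own digest. Don't assume other clones share the problem, and keep GL2A7 for undigested samples.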